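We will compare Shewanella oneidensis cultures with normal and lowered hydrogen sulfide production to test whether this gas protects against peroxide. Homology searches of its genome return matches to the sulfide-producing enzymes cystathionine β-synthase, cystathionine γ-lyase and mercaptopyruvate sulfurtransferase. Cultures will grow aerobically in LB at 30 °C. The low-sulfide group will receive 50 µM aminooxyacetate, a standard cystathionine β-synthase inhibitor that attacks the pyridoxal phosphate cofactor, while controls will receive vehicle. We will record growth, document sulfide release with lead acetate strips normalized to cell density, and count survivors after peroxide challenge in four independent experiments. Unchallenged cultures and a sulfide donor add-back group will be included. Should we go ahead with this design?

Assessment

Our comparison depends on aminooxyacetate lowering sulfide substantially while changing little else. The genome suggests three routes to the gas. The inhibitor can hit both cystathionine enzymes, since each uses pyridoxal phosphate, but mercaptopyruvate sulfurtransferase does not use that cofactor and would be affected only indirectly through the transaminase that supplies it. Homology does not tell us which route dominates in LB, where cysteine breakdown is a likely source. Homology does not establish which way an enzyme moves sulfur, either. The strips report production minus consumption, and bacteria consume sulfide to make cysteine, using another pyridoxal phosphate enzyme. If our drug hit that harder than the producers, release would increase.

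The balance cannot be calculated from a genome search, so here we depend on the limited experimental findings for this organism. Its apparent β-synthases are cysteine synthases, and 50 µM aminooxyacetate tends to raise sulfide, even in LB. Blocked consumption by CysK is the likely cause, though that is inferred. Most production comes from the γ-lyase MdeA. Our supposed low-sulfide group would probably be the high one, reversing the interpretation of survival.

We should not proceed as written. We should make the low-sulfide group by deleting mdeA, with a complemented strain for comparison. Before any peroxide challenge, we should confirm the decrease on strips kept below saturation. I am fairly confident of these directions, but their sizes need measuring in our cultures.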